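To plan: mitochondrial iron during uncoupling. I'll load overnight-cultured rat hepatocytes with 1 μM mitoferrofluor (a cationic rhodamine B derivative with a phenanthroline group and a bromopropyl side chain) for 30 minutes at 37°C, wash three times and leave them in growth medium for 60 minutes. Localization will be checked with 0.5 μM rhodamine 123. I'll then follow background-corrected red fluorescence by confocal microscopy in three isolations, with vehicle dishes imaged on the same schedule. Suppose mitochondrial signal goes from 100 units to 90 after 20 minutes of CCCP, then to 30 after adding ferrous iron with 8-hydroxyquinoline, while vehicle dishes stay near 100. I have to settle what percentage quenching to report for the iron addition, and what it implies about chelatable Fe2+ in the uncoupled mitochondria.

Your red signal depends on how much dye remains in the mitochondria and how much of it is quenched, so the first question is whether the fall could occur without any rise in iron. An ordinary cationic rhodamine would leak out after CCCP and look quenched. Mitoferrofluor, however, has a bromopropyl group that can anchor it covalently to mitochondrial proteins, and your loading and hour-long incubation allow time for that. Your numbers support retention: CCCP collapses the potential within minutes, yet 90% of the signal remains after twenty. Even if that loss continued at the same rate, another twenty minutes would account for only about 10 of the 60 units. The steady vehicle dishes also exclude appreciable bleaching.

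Rhodamine 123 could contribute a little to the red channel if it is present in the measured dishes, and its release might explain some of the initial drop. It should have largely left the mitochondria before you add iron, though, so it cannot plausibly explain the second fall. The hydroxyquinoline complex is membrane-permeant and needs no potential to deliver iron, which makes quenching by Fe2+ the natural explanation.

Report about 67% quenching, calculated as (90 − 30)/90, using the signal immediately before iron addition as the baseline. The 70% total decline includes the CCCP step, whose 10% loss could reflect release of unanchored dye or a small change in endogenous iron and should be given separately. The result shows that chelatable Fe2+ rose substantially in the uncoupled mitochondria when you supplied it with the ionophore, and that the retained sensor still responded. It does not give a concentration or a percentage increase in iron without calibration, and it does not show that normal mitochondrial iron uptake is independent of membrane potential, since the ionophore bypasses that route.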